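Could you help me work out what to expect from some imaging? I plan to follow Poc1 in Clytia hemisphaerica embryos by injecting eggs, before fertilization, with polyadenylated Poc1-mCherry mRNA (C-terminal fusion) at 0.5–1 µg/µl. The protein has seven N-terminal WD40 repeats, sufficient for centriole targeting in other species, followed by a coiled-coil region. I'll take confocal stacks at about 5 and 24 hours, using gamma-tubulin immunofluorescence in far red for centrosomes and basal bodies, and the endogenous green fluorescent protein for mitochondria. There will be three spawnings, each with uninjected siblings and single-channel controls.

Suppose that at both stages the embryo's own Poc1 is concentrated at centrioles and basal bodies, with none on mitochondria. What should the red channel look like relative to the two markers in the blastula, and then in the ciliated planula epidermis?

You should see red dots coinciding with gamma-tubulin and distinct from the green mitochondria. The tag could undo this if it masked the targeting region, but mCherry sits at the C terminus, away from the WD40 repeats that direct centriole binding, so that is unlikely. Excess fusion protein may add a diffuse haze, and the 5-hour signal may be dim while mCherry accumulates and matures, but neither should move the foci.

The straightforward expectation holds. Blastula cells should show one or two centrosomal foci, including at spindle poles during mitosis, and the planula epidermis should show apical dots at the base of each cilium, with no mitochondrial enrichment at either stage.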